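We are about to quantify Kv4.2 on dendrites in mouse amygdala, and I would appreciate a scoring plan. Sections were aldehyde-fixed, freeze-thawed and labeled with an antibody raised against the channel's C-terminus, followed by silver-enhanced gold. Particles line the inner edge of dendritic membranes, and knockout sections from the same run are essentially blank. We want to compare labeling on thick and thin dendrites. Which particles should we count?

The usual approach is to predict the labeled side from the immunogen, which can fail when an antibody labels the opposite side in fixed tissue. That happens with K57/1, which was raised against an extracellular Kv4.2 loop but labels cytoplasmically. Your antibody targets the intracellular C-terminus, however, and the gold lies where topology predicts. With your knockout already blank, you can proceed normally without further experiments on sidedness.

Select dendrites whose membranes are cleanly cross-sectioned, sampling at similar depths below the tissue surface because reagent penetration falls with depth. Define one narrow counting band along the cytoplasmic edge, including particles that touch the membrane and allowing for the size of the antibody and grain. Fix that band and your diameter categories before scoring.

For each profile, divide the accepted particle count by the traced membrane length. Record deeper cytoplasmic particles separately, and apply the same rule to knockout sections to estimate background. Then compare thick and thin dendrites within each mouse, treating animals as the replicates.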